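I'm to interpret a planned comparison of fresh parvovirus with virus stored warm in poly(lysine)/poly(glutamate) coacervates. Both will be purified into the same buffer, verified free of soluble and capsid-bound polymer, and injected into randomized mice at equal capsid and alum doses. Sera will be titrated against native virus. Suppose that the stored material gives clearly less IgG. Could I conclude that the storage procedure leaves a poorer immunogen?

Recovered material can look damaged merely because its carrier is still in the way. With these coacervates, even unheated, fully infectious virus gives less IgG with alum, perhaps through covered epitopes, competition for alum or effects of the release solution.

Each of those explanations requires something to be carried into the dose. Here the polymer is gone, including any on the capsids, and the buffers match. Nothing is left over to mask or compete.

So I can take the ordinary reading: the storage procedure as a whole has left the particles less immunogenic. I'll report the ratio of geometric mean titers with its confidence interval.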